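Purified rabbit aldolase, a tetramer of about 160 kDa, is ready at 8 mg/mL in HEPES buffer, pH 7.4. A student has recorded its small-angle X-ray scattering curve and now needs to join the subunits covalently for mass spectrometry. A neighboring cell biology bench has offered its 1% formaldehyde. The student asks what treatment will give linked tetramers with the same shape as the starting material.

Choose freshly dissolved BS³ in place of the offered fixative, because 1% formaldehyde can aggregate purified protein inside 10 minutes.

The test for success follows from how X-rays add. At small scattering vector q, waves from one particle arrive in phase, so intensity scales as mass squared. Links within a tetramer barely change that mass. Joining k tetramers gives k² units of intensity where there were k. Acceptable treatment must therefore leave the background-subtracted ratio I(treated)/I(untreated) near one, particularly below 0.5 nm⁻¹.

The dose follows from counting molecules. Protein molarity is 8/160 = 0.05 mM, so 1 mM BS³ provides a 20-fold excess over tetramer. Incubate for 30 minutes and quench with 20-50 mM Tris, pH 8.

Expect the ratio to hold for up to an hour with 1-10 mM BS³, but only around 20 minutes with 0.1% formaldehyde. Those windows have a narrow evidence base, so measure the ratio over time and keep the gentlest condition showing sufficient linkage on a denaturing gel. Enzyme activity may fall even when shape survives.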